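A label near a molecule's working parts can disable the very behaviour you hope to watch. Fuse a fluorescent protein and a degradation switch to one Toxoplasma kinase, and the parasites already glide poorly, probably because of the bulk. Throw the switch and gliding gets no worse, so you wrongly decide that the kinase is irrelevant.

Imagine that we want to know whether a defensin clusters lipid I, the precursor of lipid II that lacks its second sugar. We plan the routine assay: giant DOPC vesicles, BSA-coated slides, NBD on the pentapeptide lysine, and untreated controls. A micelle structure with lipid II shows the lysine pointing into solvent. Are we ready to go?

Here too, treatment and control share a modification that could erase the difference between them. Lipid I is our kinase, NBD our fusion, and adding defensin our switch. If nothing happened, we might falsely conclude that clustering requires the second sugar.

With lipid II, the lysine label hides clustering by one stem-binding defensin, probably by hindering it. Lipid I has the same stem, so suspect it here. An exposed side chain in micelles doesn't clear the stem in membranes.

First, then, make both lipids with NBD at the tail's distal tip, and image each at 0.4 mol%. Confirm the answer by atomic force microscopy, using 1 mol% unlabelled lipid and plain bilayers as controls.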